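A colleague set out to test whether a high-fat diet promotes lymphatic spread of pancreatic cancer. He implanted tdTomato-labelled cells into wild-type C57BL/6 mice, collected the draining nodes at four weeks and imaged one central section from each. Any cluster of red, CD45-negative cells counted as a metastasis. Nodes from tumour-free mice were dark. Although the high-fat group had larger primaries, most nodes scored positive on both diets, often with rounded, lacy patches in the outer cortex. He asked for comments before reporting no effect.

Rounded, lacy patches in the outer cortex have the position and texture of follicular dendritic cell (FDC) networks. In immunocompetent hosts, these cells can retain tdTomato shed by a tumour that has never reached the node. Being contiguous and CD45-negative, they satisfy both of his criteria. Counting them on both diets would pull the ratio between groups towards one. His dark controls offer no reassurance, since those mice had no reporter to capture.

The essential repair is to stain for CD21/35, which marks the networks, and IgD, which outlines the follicles, together with DAPI and native tdTomato. All reticular signal tracking CD21/35-bright networks must come out of the tumour score. Adjacent sections stained for CD169 and LYVE-1 will locate sinus macrophages and lymphatics, allowing him to discard ingested puncta too.

He also needs nodes from size-matched primaries, with tumour weights and days since implantation recorded. His four-week collection mixes the diet's effect on growth with any effect on spread. Each fixed node should be cryosectioned at three or more separated levels, or throughout if small deposits matter.

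A reader blinded to diet should then count intact, nucleated, reporter-filled cells lacking the markers above, resolving those near follicles with confocal z-stacks. Podoplanin is unsuitable for excluding stroma, as metastatic cells may express it even if the injected line did not. Each mouse is classified by a cutoff set in advance, and percentage burden is 100 × summed confirmed tumour area / summed node area.

FDC capture of tdTomato is documented in only a mammary model, so he should measure the FDC-associated area to learn how much it inflated his own scores. Positives confined to follicles need another look, and nodes draining a poorly metastatic labelled line would provide a useful reference. Swollen nodes and germinal centres do not prove spread. For now, the effect of diet remains unknown.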